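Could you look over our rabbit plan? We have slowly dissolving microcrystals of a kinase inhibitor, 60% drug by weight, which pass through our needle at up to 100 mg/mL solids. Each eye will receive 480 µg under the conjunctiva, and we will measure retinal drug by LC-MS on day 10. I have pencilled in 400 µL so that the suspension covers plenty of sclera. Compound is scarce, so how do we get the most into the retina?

The change most likely to help is putting the same dose in a much smaller volume. A broad bleb covers more sclera, but it may also expose the crystals to more conjunctival blood vessels and lymphatics, and it may leak. A compact depot can give several times higher retinal levels.

1. Calculate minimum volume as dose divided by the product of drug fraction and maximum injectable solids concentration. Yours is 480 µg/(0.60 × 100 µg/µL) = 8 µL. Start there if you can deliver it reproducibly. Assay what leaves the needle, because settling and dead space can cost much of the dose.

2. Inject posteriorly, since your target is the retina, and record reflux for every eye.

3. Keep 400 µL as a comparison arm. Give identical masses of drug and excipients, changing only the saline.

4. For this 50-fold volume difference, provisionally expect a 3- to 20-fold advantage. For 80% power at two-sided 5% significance, animals per group are about 1 + 16(s/ln R)², where s is your pilot standard deviation of natural-log concentrations and R is the fold difference. Assuming s = 0.8 and R = 3, use ten.

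5. Make the assay sensitive enough for the 400 µL arm, allowing for lower levels in larger eyes, and include active metabolites. If the inhibitor binds melanin, use pigmented rabbits and separate retina from choroid and pigment epithelium, where levels can be tenfold higher.

6. Add early and late harvests, and assay drug left at the injection site. An immediate shortfall suggests reflux or underdosing, while a steeper decline suggests faster clearance.

The comparison is worth running because the evidence is thin and the mechanism untested. No optimal volume is established, and the advantage may not extend to early peaks, solutions, polymer-controlled release or other routes.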